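Does a signal's position tell you what made it? A protein with six subunits can leave a size-exclusion column where four would be expected, because elution depends on shape and dissociation as well as mass. A published four-subunit structure then seems to be confirmed.

Similarly, one antibody against the protein RUFY1 gives blot bands at the sizes of both its known forms. Yet the lower band survives depletion of RUFY1, because another protein runs there. In each case, different species occupy one place on the only axis examined.

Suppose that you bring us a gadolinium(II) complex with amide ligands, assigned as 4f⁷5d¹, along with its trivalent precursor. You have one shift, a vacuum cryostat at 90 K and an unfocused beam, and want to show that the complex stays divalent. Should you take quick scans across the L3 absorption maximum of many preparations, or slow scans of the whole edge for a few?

Quick scans would leave you with a position alone, like an elution volume or a band size. A diffuse 5d electron barely disturbs the 2p core, so your two oxidation states will probably peak within about 1 eV of each other. Good material could be declared oxidized.

We recommend the slow scans. In tris-cyclopentadienyl complexes, the trivalent form has an extra second-derivative minimum 2–3 eV below the maximum, which disappears on reduction to 4fⁿ5d¹. That fingerprint needs validating for amides. Measure your precursor, product and a 1:1 mixture alongside a calibration foil, and smooth them identically. If the test transfers, the minimum should be clear in the precursor and weaker in the mixture. Only then does its absence from your product, at similar noise, support a predominantly divalent sample.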